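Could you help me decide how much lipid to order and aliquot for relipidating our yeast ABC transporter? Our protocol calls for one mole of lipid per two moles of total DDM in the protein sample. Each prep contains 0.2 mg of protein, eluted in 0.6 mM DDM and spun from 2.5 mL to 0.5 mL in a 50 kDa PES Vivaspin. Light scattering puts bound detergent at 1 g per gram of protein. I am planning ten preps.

Plan on about 0.35 µmol of lipid per prep, or 3.5 µmol overall, plus a margin. That figure depends chiefly on your concentrator.

Although DDM micelles weigh around 70 kDa, dilute DDM goes through 50 kDa PES with essentially no buildup. Treating it as retained would have you adding nearly three times too much lipid.

1. Estimate free DDM as initial × [1 + cf × (n − 1)], where n is the fold concentration and cf is an empirical retention factor. With cf near zero, you have 0.6 mM, or 0.30 µmol.

2. Add the bound 0.2 mg, which is 0.39 µmol. Halve the 0.69 µmol total to get the lipid amount.

3. Check before aliquoting, because published factors are lightly replicated. Spin buffer identically, assay feed, retentate and filtrate, and calculate cf = (final − initial) / [(n − 1) × initial]. Assay one real prep too, as fouling may increase retention.

Recalculate if you change the device or starting DDM concentration. With 50 kDa cellulose or 30 kDa PES, expect cf nearer 0.6.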